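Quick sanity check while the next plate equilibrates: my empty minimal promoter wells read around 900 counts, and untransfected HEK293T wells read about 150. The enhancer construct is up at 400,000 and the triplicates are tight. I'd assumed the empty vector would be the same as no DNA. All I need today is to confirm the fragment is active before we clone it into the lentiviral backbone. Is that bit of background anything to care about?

No, that background is normal, and your fragment is clearly active at about 440 times the empty vector. Go ahead with the cloning.

A minimal promoter drives a little transcription on its own, and the plasmid backbone can add some, so empty vector should read above untransfected cells. The 150 counts are essentially instrument and reagent background, and differences in transfection efficiency wouldn't plausibly explain a gap as large as yours.

Use the empty vector as your baseline when you report fold activation. On the next plate, keep control wells a column away from the brightest ones if you can, since a little light spillover can inflate low readings.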